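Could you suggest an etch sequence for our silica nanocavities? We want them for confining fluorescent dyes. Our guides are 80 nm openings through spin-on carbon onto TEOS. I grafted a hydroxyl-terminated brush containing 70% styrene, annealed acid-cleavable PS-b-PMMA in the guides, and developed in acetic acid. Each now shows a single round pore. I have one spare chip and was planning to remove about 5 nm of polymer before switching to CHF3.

Use the spare chip for cross-sectional TEM first, because those pores may stop tens of nanometers short. Your brush can leave TEOS attractive to PMMA even while making the carbon attractive to PS. In that combination, the bottom acquires its own PMMA coating, capped by PS that acetic acid cannot dissolve.

Measure the distance d from pore bottom to oxide. Apply directional oxygen plasma for d divided by the in-hole etch rate, plus overetch, after checking that sufficient mask will remain. Then run CHF3, strip, and measure the cavities.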